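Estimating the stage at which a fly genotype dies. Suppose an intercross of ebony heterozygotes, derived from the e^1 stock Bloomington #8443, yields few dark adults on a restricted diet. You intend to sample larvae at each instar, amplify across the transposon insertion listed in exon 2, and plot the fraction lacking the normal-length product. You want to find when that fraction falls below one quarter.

Likely trouble: Mutants can seem absent at every stage. Drosophila e^1 stocks #8443 and #1658 produce a nearly normal-length band across this site, so living mutants get counted as wild type and death appears to precede hatching.

Test: Labs disagree on this result, so run your own primers on dark homozygous adults, known heterozygotes, wild type and a water blank before setting up the sampling cross. Repeat with clean reagents if the blank amplifies.

Remedy: Keep the assay if all three genotypes differ. If mutants give nothing, verify their DNA at another locus, then try long-range PCR or a transposon primer. If mutants or heterozygotes match wild type, first try moving the primers or adding a transposon primer, and otherwise try a linked sequence polymorphism. Validate the replacement on the same controls.

If the question concerns ebony generally, use e^11 (Bloomington #497), whose deletion removes about 500 bp from the product. Confirm that single heterozygous larvae show both bands and that the adult shortage recurs. Plot survival only with an assay that passes.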